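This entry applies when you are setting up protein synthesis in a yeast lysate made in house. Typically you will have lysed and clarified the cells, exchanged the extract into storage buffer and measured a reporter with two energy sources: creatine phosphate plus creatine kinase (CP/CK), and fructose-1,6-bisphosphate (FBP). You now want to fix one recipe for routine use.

Do not reject FBP until you have tried lysate that was neither gel-filtered nor dialysed. Buffer exchange probably removes small molecules needed for glycolysis, which FBP depends on and CP/CK does not. In crude Pichia lysate, FBP can go from losing to yielding about double.

1. **Make fresh crude lysate, because this matters most.** Use 1 mL of buffer per gram of washed cells: 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Beat cold with 0.5 mm zirconia beads, initially twice for 15 seconds. Centrifuge for five minutes at 1,500 g, then ten at 8,000 g.

2. **Desalt one portion and test all four pairings.** Processing can change the winner. Begin with 20 mM energy source and 35% lysate. Keep one reporter so that yields are comparable, and measure background without template.

3. **Make supplements earn their place.** In crude lysate, test the eight on/off combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in triplicate. Drop anything unhelpful. NAD can reduce yield, and these additions apparently cannot replace step 1.

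4. **Tune ingredients together.** FBP interacts with magnesium, buffer and nucleotides. Include these and potassium in a central composite design, fitting squared and pairwise interaction terms. Start near 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Optimise CP/CK separately for fairness.

5. **Validate the recipe.** Examine lack of fit and predicted R², then test independent lysates. Support for the doubling is limited, and an advantage in Saccharomyces has not been shown.

6. **Adopt crude lysate with FBP if it ties or beats your best CP/CK.** Even a tie saves the column and purchased kinase. Default to CP/CK if your application demands desalting.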